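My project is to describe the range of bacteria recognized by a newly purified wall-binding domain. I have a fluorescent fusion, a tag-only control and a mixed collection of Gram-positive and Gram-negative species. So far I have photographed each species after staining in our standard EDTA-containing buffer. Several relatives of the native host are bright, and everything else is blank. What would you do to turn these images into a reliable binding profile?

Images like these record the envelope that remains after the buffer has acted on it. With EDTA present, deeper sites may become accessible while lipopolysaccharide and S-layer material are lost. A blank cell could therefore be a binder whose ligand was removed, and your blanks cannot yet be classified.

The essential addition is an EDTA-free partner for every sample, taken from the same culture. Resist skipping species that lack the expected ligand, since the domain may recognize something else on their surface.

Stain both portions side by side, keeping probe concentration, time, washes and exposure identical. Count intact cells only. Alongside the free tag, use a binding-site mutant shown to be inactive on the host.

Then classify each pair:

- Signal only in untreated cells means EDTA-sensitive binding and belongs in the profile.
- Signal in both fits an anchored ligand, though the ligands could differ.
- Signal enhanced by treatment suggests previously blocked sites.
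- Signal in neither means no detectable binding to that strain.

The frequency of these missed binders is not established, so your profile may or may not change.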